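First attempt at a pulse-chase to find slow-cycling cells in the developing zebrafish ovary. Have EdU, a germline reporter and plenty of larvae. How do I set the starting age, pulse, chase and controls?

Choose the starting age with a pilot, because at about 8 to 13 dpf an EdU bath can leave dividing germ cells blank while the gonadal soma labels brightly, and a chase is meaningless without initial label. This varies between labs, so check your own fish. I'd try 10 to 14 dpf, when germ cells are expanding, alongside 21 to 28 dpf, where labeling also needs confirming. Bathe larvae in 200 µM EdU for 24 hours, fix immediately and score reporter-positive cells. Check that they are cycling with PCNA or phospho-histone H3, which need no uptake. For the latter, use tyramide amplification and count nucleus-wide signal as well as mitotic figures. If cycling cells are blank or sparsely labeled, try BrdU at 5 to 10 mM, though it may share the problem. The later start is better if you need recognizable ovaries, since early gonads are bipotential and some will become testes.

Once labeling works, pulse for two to three days with fresh solution daily, because short pulses miss slow cells. Keep feeding, and use the lowest dose that labels most germ cells without slowing growth. Rinse several times, move the fish to clean tanks, and collect at 0, 1, 2, 4 and 6 weeks. Aim for eight to ten females per point, raising at least twice that many fish. Record body length, which tracks gonad stage better than age.

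Your essential control is the zero-chase sample, which shows who was labeled initially. Don't read blank germ cells there as quiescent. Add untreated siblings for background, growth and germ cell counts, and use gut epithelium to confirm that label is lost from fast-renewing tissue. Fix in 4% paraformaldehyde overnight at 4 °C, and stain with anti-GFP or anti-Vasa after the click, since copper damages GFP fluorescence. Keep imaging settings constant and measure intensity per nucleus.

The main trap during the chase is that oocytes labeled during their last S phase keep the signal without ever dividing again. Exclude them by size, nuclear morphology and Sycp3, and look for small, single germ cells, ideally nanos2-positive. To show that retaining cells still cycle, costain for PCNA at the end. If neither analog labels well, dilution of a photoconverted germline histone marker is an alternative, though it needs a suitable line.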